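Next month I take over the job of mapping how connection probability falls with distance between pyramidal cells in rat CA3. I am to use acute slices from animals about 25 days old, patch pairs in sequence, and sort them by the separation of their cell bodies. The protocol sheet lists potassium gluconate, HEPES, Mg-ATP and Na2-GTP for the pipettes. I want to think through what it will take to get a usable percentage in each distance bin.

The pipette recipe matters more than my choice of bins. With ATP and GTP inside, paired recording in rat CA3 slices overlooks most connections between pyramidal cells. I would see them in less than 1% of pairs, when omitting the nucleotides gives around 4%. Split across distances, the first figure would leave me with nearly empty bins, and I might well decide that the slicer had cut the axons. Yet most of these cells keep long axons in the slice.

Could I spot the problem as I went? Quiet baselines wouldn't tell me, since a silenced pair looks just like an unconnected one. Seeing inhibition relayed through an interneuron wouldn't either, as that occurs about equally often with both recipes. So the change has to come before the first slice.

First, I'll cross both Mg-ATP and Na2-GTP off the sheet and make a new batch, with no ions added to replace them.

Second, I'll hold the bath at 33–35°C and keep to sequential pairs. Together with my young rats, that matches the conditions in which this recipe works.

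Third, for each pair I'll measure the separation, evoke spikes and record whether a direct excitatory response follows. Failures go in the log too.

Fourth, I'll plot amplitude against time for every connection, because responses can gradually run down without nucleotides.

Fifth, I'll keep the bins few and broad. At about 4% overall, a hundred tests buys only four or so connections, so I need hundreds per bin.

Finally, I'll divide connections by tests within each bin and attach confidence intervals. Even this solution appears to leave some connections hidden. Voltage imaging finds slightly more despite missing weak responses, though under conditions too different to supply a correction. My curve will be labelled as a lower bound, with the solution named in the legend.

My first task on the job is to mix the nucleotide-free batch.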